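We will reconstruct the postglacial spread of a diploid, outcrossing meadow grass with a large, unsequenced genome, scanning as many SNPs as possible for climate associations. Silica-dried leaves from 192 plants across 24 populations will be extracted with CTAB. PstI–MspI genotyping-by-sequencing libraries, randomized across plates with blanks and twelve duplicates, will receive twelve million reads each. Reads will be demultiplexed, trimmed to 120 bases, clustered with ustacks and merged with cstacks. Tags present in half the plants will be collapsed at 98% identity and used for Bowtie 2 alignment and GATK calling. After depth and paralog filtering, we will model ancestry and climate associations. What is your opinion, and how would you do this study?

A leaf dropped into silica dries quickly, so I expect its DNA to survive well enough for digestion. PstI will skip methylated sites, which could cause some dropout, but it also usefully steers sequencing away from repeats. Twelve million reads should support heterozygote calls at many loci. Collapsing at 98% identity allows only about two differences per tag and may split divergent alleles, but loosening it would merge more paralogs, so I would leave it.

Suppose the run finishes and rather few tags turn out to be shared by half the plants. Could I tell why? Methylation and mutated cut sites would be ready explanations, but tags mislaid while building the catalogue would look just the same. With no genome for comparison, I would be taking the software's count on trust, in a study that needs as many SNPs as possible.

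Logic takes me only as far as wanting an independent count. It takes experimental evidence, so far limited, to suggest that the weak step is cstacks, which can quietly lose even the majority of shared tags when libraries are deep or plants diverse. Why it happens is unproven, and not every dataset or version need be affected, but both conditions are likely here. The surviving SNPs could look sound while much of the sequenced genome went unscanned.

I would therefore merge with a second round of ustacks on the pooled, sample-labelled consensus sequences, using -m 1 because each record already represents a locus, and -M 2 -N 4 for this variable grass. The presence filter, 98% collapse and calling would follow unchanged. I would also build the cstacks catalogue once, to verify that the new reference recovers nearly all its shared tags and see how many it adds.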